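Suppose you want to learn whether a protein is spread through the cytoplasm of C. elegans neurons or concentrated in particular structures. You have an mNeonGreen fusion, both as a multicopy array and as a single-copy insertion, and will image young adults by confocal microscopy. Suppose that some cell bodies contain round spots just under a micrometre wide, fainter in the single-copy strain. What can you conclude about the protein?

**Question 1. Does finding spots in both strains show that the protein concentrates there?**

No. Although it is monomeric in vitro, mNeonGreen forms foci of this size in some worm neuronal cell bodies with nothing attached. They are pronounced with multicopy expression and weaker, but still present, from one copy. A diffuse protein could therefore give both of your results. Don't rely on switching the tag to the other terminus, because the foci need no partner.

**Question 2. What can you learn while still using mNeonGreen?**

First, image the tag alone with the same promoter, expression level, neurons and age. Examine many cells, since only some have foci. Similar foci make your spots suspect without proving them false.

Next, photobleach some spots for a partial check. Foci of overexpressed mNeonGreen recover only about 30% within 45 seconds, while diffuse signal recovers readily. Spots that recover readily are unlike the tag's foci. Poor recovery decides nothing, since vesicles and real stable structures also recover poorly.

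**Question 3. Which experiment matters most, and what should you report?**

Rebuild the fusion with monomeric EYFP (mEYFP) at similar expression, even if free mNeonGreen looked diffuse. On its own, mEYFP stays diffuse even when overexpressed. Verify the A206K substitution that distinguishes it from ordinary EYFP. If mEYFP is unsuitable, try another monomeric GFP derivative and test it alone. Avoid mCherry, which aggregates in vivo. The contrast between the tags is established without partner proteins in young adult head neurons, so check it for your fusion and cells.

Spots that persist do not depend on mNeonGreen. Spots that vanish could be artefacts or real acidic compartments, since acid quenches EYFP. Antibody staining of the untagged protein distinguishes these cases. Report the spots as possible tag artefacts until mEYFP or staining shows them too, and begin future constructs with mEYFP.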